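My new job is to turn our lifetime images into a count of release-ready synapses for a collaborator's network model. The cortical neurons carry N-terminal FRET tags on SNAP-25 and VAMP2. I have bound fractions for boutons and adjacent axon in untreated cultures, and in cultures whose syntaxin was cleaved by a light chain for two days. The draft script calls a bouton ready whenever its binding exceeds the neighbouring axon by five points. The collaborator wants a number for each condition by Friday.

Two SNAREs can stay associated in a bouton after the third has been cleaved, even though that bouton cannot release. Cleavage mainly removes the post-fusion cis complexes, which contribute about equally to boutons and shafts. I should therefore expect roughly 15% binding in silenced boutons against nearly empty shafts. The script would call many of them ready, and the model would inherit working synapses that do not exist.

I will first calculate bouton minus adjacent shaft in the untreated cultures, at matched, near-endogenous acceptor levels. Silenced bouton binding should be around that value or somewhat higher. I will confirm cleavage through syntaxin staining and loss of shaft FRET. Raising the threshold will not rescue the script, since the bouton excess is similar in both conditions.

I can deliver that excess as a measure of SNARE association. Binary complexes promoted by the active zone are the likely explanation for its persistence, though tethering might contribute. For the count of release-ready synapses, I will request a functional measurement, such as stimulus-evoked FM dye unloading.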